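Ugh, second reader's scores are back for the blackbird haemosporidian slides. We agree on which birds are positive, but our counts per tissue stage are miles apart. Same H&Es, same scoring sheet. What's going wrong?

Most likely the sheet lets you put the same structure in different categories. Calling a bird positive takes one convincing parasite, but staging requires a decision on every profile, and H&E often cannot support that. Meronts mature continuously, and a glancing cut through a megalomeront can look like a small meront. Blackbirds also commonly carry mixed infections, so a sheet written around one genus may force Plasmodium, Haemoproteus and Leucocytozoon stages into unsuitable boxes.

Compare your total counts per slide first. If totals are similar but the categories differ, definitions are the problem. If one reader is consistently higher, check the counting unit, since a lobulated structure or cluster can be scored as one or many, and then check the area searched and magnification. If the excess is mostly small forms, one of you is probably missing capillary meronts or counting nuclear debris, gametocytes or pigment.

The quickest way to settle it is to mark the same few regions independently on scans or photographs, then overlay your marks. Review 30 to 50 structures together, separating those only one person found from those you named differently. An hour of that should expose the main disagreements. Keep the original scores, and don't average them.

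Then rewrite the sheet around visible features, such as size, host cell, wall, cytomeres, distinct merozoites and an enlarged host nucleus, with a photograph for each category and an indeterminate option. Count each separately bounded structure once, in fixed regions at the same magnification, and report counts per mm². Test it blind on fresh examples before rescoring everything, using kappa for categories and a Bland-Altman plot for counts. A kappa of about 0.7 or better is a reasonable target.

If you still disagree, merge the troublesome categories or report total tissue stages. Have an experienced reader check a subset too, since you could agree and both be wrong. Serial sections help with glancing cuts, while genus needs in situ hybridization. If the disputes involve large, walled Leucocytozoon structures with no enlarged host nucleus, check for a vessel lining, luminal red cells and smooth muscle actin staining, since meronts packed inside a vessel can pass for one megalomeront.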